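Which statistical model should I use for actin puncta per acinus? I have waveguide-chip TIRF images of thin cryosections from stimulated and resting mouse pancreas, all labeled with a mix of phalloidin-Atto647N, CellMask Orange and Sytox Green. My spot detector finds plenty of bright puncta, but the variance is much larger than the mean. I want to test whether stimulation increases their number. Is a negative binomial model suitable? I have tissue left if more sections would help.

It may be, with mouse as a random effect, but first make sure you are counting actin. When phalloidin and CellMask are used together on a waveguide, compact bright deposits appear in the actin channel. Your detector will count them, and allowing for overdispersion won't remove them. This also happens with Atto565 phalloidin, so swapping fluorophores is no cure.

Use your spare tissue to get new counts. Stain one section with phalloidin at about 1:100 in PBS for 15 minutes, without membrane dye. Put its neighbor on another chip with CellMask at 1:2,000, and use Sytox Green on both to locate corresponding acini. Since CellMask also coats the chip, bleach that one through the waveguide until the background is steady before imaging.

In your existing images, exclude scattered dense spots and report them as probable co-staining artifacts. Plausible anatomy, such as actin lining the lumen, remains interpretable.

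Evidence for the effect is sparse, so confirm it by imaging phalloidin with and without CellMask under identical settings. A blank chip given both cannot separate the pairing from one dye sticking.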